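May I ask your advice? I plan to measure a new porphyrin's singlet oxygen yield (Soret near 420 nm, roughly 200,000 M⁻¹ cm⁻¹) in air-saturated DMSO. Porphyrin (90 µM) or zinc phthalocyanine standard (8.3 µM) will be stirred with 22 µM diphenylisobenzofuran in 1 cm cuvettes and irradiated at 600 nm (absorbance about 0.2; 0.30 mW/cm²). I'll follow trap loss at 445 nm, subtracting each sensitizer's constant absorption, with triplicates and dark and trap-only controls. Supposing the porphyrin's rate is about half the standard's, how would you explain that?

I would take it to mean that your porphyrin makes singlet oxygen about half as efficiently as zinc phthalocyanine. Using the usual value of 0.67 for the standard in DMSO, that is a yield of roughly 0.33.

The elevenfold concentration difference doesn't enter into it, because both solutions absorb the same fraction of the 600 nm light. With the same solvent, oxygen and starting trap concentration, the ratio of initial rates gives the ratio of yields.

What makes me pause is the Soret band, since 90 µM implies a peak absorbance near 18, and you couldn't follow the trap there. But at 445 nm you are well down the side of a normally narrow band, where the trap still absorbs usefully. Provided the total reading is within your instrument's linear range, that constant background subtracts without altering the slope. Nor can it screen the 600 nm light driving the reaction. Your controls cover dark reactions and direct trap bleaching, so I would report about 0.3, corrected for the exact absorbances.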